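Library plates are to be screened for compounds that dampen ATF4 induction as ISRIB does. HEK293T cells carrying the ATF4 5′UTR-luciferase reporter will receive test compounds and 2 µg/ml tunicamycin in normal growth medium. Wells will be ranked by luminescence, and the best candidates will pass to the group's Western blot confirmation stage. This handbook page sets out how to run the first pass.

A fully suppressed reporter can coexist with induced ATF4 protein when ISRIB is given to cells starved of cysteine and methionine. This screen uses ER stress in normal medium, where ISRIB blocks both, and its hits already go on to a blot. No claim of complete suppression rests on light alone, so screen in the standard way.

1. Put unstressed and tunicamycin-only wells on every plate, because they define that plate's response range.
2. Include tunicamycin plus 200 nM ISRIB as the positive control, because it represents a real block of ATF4 induction in these cells.
3. Keep solvent concentration and incubation time uniform, so that wells can be compared fairly.
4. Repeat any plate whose controls separate poorly, since its rankings would largely reflect noise.
5. Rank compounds by the share of tunicamycin induction they remove, and flag wells with obvious cell loss, since fewer cells also give less light.
6. Send the leading compounds to the scheduled confirmation stage.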